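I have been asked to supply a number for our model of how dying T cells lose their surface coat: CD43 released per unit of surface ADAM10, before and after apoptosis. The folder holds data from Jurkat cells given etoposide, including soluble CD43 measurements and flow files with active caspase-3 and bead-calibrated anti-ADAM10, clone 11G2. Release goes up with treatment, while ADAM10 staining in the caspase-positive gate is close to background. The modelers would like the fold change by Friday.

Everything hangs on the denominator, and these files cannot supply it. 11G2 can almost stop staining apoptotic T cells while ADAM10 keeps cutting. Probably, exposed phosphatidylserine pulls the disintegrin domain, where the antibody binds, too close to the membrane. Dividing by that signal could hugely inflate activity per molecule. Beads only count bound antibody, so they cannot rescue it.

I need a new experiment.

1. Above all, I must measure abundance without that epitope. I will sort intact annexin V-positive and annexin V-negative cells and confirm caspase status in aliquots. I will label equal numbers with membrane-impermeant biotin on ice, quench, lyse, capture on streptavidin and blot for mature ADAM10 under denaturing conditions, with no-biotin and cytosolic-protein controls.
2. I will validate an antibody to another extracellular epitope against that blot and knockout cells, since it might be masked too.
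3. I will stain cold, unfixed cells with fixable viability dye, annexin V in calcium-containing buffer and each antibody in parallel, leaving annexin out of one tube to check interference. Then I will fix, permeabilize and stain active caspase-3.
4. Among dye-excluding cells, I will calculate R = (apoptotic signal − apoptotic background) / (live signal − live background) for each antibody. A much lower R for 11G2 supports masking, while matching decreases support real loss.
5. I will test cleavage with 10 µM marimastat from 40 minutes before etoposide onward, where preserved staining would suggest shedding. Imaging prelabeled ADAM10 will test internalization.
6. For the numerator, I will measure CD43 release with and without GI254023X to isolate the ADAM10-dependent share.

I cannot simply assume constant abundance either, because that is unproven and masking is only inferred. On Friday I will report “11G2 epitope accessibility” and explain that abundance, and therefore the fold change, is still undetermined.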